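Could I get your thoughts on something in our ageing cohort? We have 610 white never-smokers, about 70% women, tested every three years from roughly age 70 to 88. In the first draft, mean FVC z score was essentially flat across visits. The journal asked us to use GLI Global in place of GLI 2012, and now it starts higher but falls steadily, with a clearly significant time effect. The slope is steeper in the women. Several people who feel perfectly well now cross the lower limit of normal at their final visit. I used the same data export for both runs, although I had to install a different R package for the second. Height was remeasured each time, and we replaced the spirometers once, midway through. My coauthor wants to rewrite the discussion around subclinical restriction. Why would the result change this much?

Most likely because GLI Global expects slower FVC decline in old age, by roughly a third in women and a quarter in men. People tracking GLI 2012 therefore drift downward, women fastest. Your volumes haven't changed, so I wouldn't rewrite around restriction.

1. The age curves differ. GLI Global starts below the 2012 white prediction, hence your higher start, but overtakes it at about 78 in women and 91 in men, earlier if tall. That can explain the late crossings. Pooling probably flattened the curve because Europeans, who have larger volumes, dominate the oldest data. Plot predicted FVC and the lower limit from 70 to 88 under both equations, for a woman and a man of fixed height.

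2. Less likely, the new package is mishandling inputs. Check sex coding, height units and especially that age and height update at each visit.

To separate these, put all visits for ten people, including those who cross, through the official GLI calculator. If it disagrees with R, fix the code or score everyone there. If it agrees, report GLI Global alongside GLI 2012, including its Other equation, which needs no ancestry assignment but keeps the 2012 age curve. Both references have sparse data this old, so which better describes healthy ageing is uncertain. Also model FVC in litres, adjusting for baseline height and spirometer.

The spirometer swap is common to both runs, so it can't explain their disagreement. Also, 5% of healthy people fall below the limit by definition, about 30 in 610, and diagnosing restriction requires a low total lung capacity.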